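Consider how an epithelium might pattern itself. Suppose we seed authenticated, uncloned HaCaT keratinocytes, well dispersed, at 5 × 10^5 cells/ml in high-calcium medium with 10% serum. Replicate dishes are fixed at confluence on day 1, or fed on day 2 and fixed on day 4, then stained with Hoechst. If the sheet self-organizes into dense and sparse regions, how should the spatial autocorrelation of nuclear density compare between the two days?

Let's start with what autocorrelation needs. It was developed for maps of comparably measured values, and it assumes that the background is roughly uniform. We would count nuclei in bins a few cells wide, subtract the mean, divide by the variance, and ask how alike two bins are at each separation. Does our sheet qualify? On day 1 it should be close to a flat, countable monolayer. By day 4, high calcium may allow some piling up, and overlapping nuclei could be undercounted. That would flatten the peaks, but to erase the pattern, crowded regions would have to read as no denser than sparse ones, which is unlikely. Short z-stacks would handle it, and imaging away from the rim would limit broad seeding gradients.

We might also wonder whether an uncloned line contains subpopulations that simply grow into dense and sparse patches. For that, we need either large founder clumps or substantial clonal expansion. Our cells are well dispersed and already confluent on day 1, leaving time and space for roughly one to three further divisions. A fast-growing founder would give a handful of neighbours, far short of a region containing hundreds of cells. Different cell types could move and sort into larger domains, but that would itself be self-organization.

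So we expect stronger and longer-ranged positive autocorrelation on day 4. On day 1, the curve should fall to about zero within a cell diameter or two, or by the first neighbouring bin. On day 4, it should stay positive over distances comparable to the patch size, and Moran's I for neighbouring bins should be higher. If the patches are regularly spaced, we will also see a negative dip at the dense-to-sparse distance and a second peak at the repeat distance. Irregular patches will give just the broader decay.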